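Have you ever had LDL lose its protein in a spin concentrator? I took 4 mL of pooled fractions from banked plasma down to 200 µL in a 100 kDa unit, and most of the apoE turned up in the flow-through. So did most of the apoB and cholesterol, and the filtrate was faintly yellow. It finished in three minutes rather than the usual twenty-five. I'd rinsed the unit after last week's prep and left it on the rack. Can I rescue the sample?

Yes, you can very likely rescue it, provided you kept the flow-through. The membrane almost certainly cracked as it dried on the rack. Intact LDL can't cross a sound 100 kDa membrane, so a three-minute spin with apoB, cholesterol and yellow carotenoids in the filtrate means whole particles went through.

- Pool the filtrate, retentate and a small buffer rinse of the old unit. Keep it dark at 4°C with about 0.3 mM EDTA, and don't freeze it.
- Rinse a new 100 kDa regenerated cellulose unit with buffer. Choose 10 kDa if you also want to retain any free apoE.
- Spin at about 2,000 × g at 4°C, mixing gently every five to ten minutes, since LDL aggregates as it piles up on the membrane.
- Check cholesterol or apoB on both sides before discarding anything. The retentate should turn yellower while the filtrate stays colorless.

If there's no new unit handy, the pool will keep for a few days, or you can concentrate it in dialysis tubing against dry PEG 20,000. Before functional work, run a little over the sizing column to confirm that apoE still elutes with apoB.

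If you reuse concentrators, store them at 4°C with 20% ethanol covering the membrane, and time a buffer spin before loading sample.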